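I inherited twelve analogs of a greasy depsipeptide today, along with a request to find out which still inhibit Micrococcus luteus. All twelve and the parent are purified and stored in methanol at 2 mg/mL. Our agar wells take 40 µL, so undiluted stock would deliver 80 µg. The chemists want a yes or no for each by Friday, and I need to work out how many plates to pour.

Normally I would load neat stock and discard the negatives, but that assumes more compound never means less clearing. With hydrophobic peptides, a zone can disappear just tenfold above its best dose. How often is unknown, so I need to check ours.

I'll run the parent from 0.05 to 80 µg, always in 40 µL, then use twofold steps to find both edges of activity. The analogs go in near its optimum first. Nothing gets a no until it has failed across the whole span, so I'll pour enough plates for that.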